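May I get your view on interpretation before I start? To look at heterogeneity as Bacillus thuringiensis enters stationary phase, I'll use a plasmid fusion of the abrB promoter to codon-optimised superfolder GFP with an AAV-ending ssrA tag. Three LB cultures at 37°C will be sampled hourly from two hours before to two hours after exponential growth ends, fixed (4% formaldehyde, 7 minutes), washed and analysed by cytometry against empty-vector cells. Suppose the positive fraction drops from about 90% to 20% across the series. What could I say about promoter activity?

Your cytometer will report mature GFP per event, which reflects recent synthesis minus degradation and dilution. The first concern is therefore that GFP outlasts transcription. AAV-tagged variants typically have half-lives of very roughly an hour, depending on the host, so a cell can remain positive after its promoter shuts off. To hide shutdown, though, the protein would have to persist through most of your series. A fall from 90% to 20% would show that it clears well enough. Persistence delays the decline and cannot create it.

Now imagine that the promoter stayed fully active. Slower growth would reduce dilution, tending to keep cells bright. To lose most positives, you would need smaller cells, reduced translation or faster proteolysis to outweigh that. These could plausibly shift the signal by roughly twofold, which matters if the starting population barely clears the empty-vector gate, but much less if it is well separated. Your histograms and scatter will show which applies. Poor chromophore maturation is unlikely to dominate in well-shaken cultures, since it needs little oxygen, and identical brief fixation and washing should affect all time points similarly. Wholesale plasmid loss over so few divisions is also implausible.

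You could reasonably say that abrB promoter-driven expression is on in most cells during exponential growth and falls to undetectable levels in most as they enter stationary phase. That fits the expected repression of abrB by rising phosphorylated Spo0A. Transcription probably drops somewhat earlier than the fluorescence does. Describe the remaining 20% as still reporter-positive, since they could include cells that shut down later or started brighter, as well as cells still transcribing. Calling them a distinct, persistently active subpopulation would need further evidence, such as a separate bright mode that lasts into later samples.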